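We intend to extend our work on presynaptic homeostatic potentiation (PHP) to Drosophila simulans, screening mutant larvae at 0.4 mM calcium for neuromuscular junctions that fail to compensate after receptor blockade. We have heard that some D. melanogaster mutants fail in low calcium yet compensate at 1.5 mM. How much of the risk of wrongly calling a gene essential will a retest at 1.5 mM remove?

The retest catches hits whose block lifts by 1.5 mM, which the screen alone cannot identify. In D. melanogaster, recovery can be complete, but it is unusual among PHP mutants. It is known for one endosomal pathway, involving Pi3K68D, Rab11 and Vps34, in third-instar larvae at 10 mM magnesium. That justifies checking in D. simulans, but it does not predict how many of our calls will change.

1. Record every hit and its control at 0.4 and 1.5 mM calcium, both untreated and after 10 minutes in 15 μM philanthotoxin. This is the decisive comparison, because a mutation can spare induction while making expression depend on the recording calcium.

2. Keep magnesium and technique fixed, so that recovery can be attributed to calcium. Start with HL3 containing 10 mM magnesium, and use two-electrode voltage clamp to avoid nonlinear summation.

3. Calculate quantal content as mean evoked amplitude over mean miniature amplitude. This estimates release, which should double if miniatures halve and compensation is complete.

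4. Compare treated and untreated muscles within each genotype and concentration, and examine the baselines. Release that looks normal in low calcium can be reduced in high calcium.

5. For lines that recover, add 0.7 and 1.0 mM to find where they do so. The abrupt return between 0.5 and 0.7 mM belongs to the whole-animal D. melanogaster Pi3K68D mutant and should not be assumed here.

6. Check induction in those lines by applying toxin at 0.3 mM, switching to 1.5 mM and recording at once. Full compensation points to faulty expression. If a GluRIIA mutant background is available, recording it at both concentrations also helps, because induction precedes dissection.

7. State the species and calcium range, since the conclusion extends only that far. Enter recovering lines as calcium-sensitive, and list a gene as required only when both concentrations show a block and controls compensate.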